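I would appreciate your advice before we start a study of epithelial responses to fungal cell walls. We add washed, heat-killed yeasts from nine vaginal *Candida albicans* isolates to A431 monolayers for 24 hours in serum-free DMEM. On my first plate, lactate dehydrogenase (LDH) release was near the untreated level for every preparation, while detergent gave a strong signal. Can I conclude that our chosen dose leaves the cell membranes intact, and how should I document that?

That is the right reading, subject to ordinary replication. Low LDH in serum-free DMEM can mislead when live vaginal isolates are being compared, because most fail to form the hyphae that cause damage. Such infections belong in serum-free, phenol red-free RPMI-1640. Your yeasts are heat-killed and cannot filament in any medium, and you are asking only whether these preparations injure cells under your working conditions. Keep the DMEM and document the result this way.

1. Plate a sample of each yeast batch on agar to confirm that nothing grows.
2. Prepare confluent monolayers exactly as you will for the main study, including any serum starvation.
3. Add each preparation at the intended dose to triplicate wells. On the same plate, include untreated cells, cells for detergent lysis and medium without cells, all at equal volumes.
4. Include each preparation without epithelial cells, and also add it to some lysis wells. These controls will reveal whether the material adds to the signal or suppresses it.
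5. Hold the plate for 24 hours at 37°C in 5% CO₂, and examine the layers for rounding or detachment.
6. Add detergent to the lysis wells, spin gently to settle the particles, and transfer clear supernatant for the LDH reaction.
7. Report percent cytotoxicity as 100 × (treated − untreated)/(detergent − untreated), with readings inside the kit's linear range.

Decide beforehand how much release you would accept, then repeat on separate days and give each preparation's mean with its uncertainty. If the values stay below your limit and the layers look healthy, begin the cell wall study. State that the killed preparations caused no appreciable membrane damage at this dose and time. That conclusion does not extend to what the same isolates would do alive.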